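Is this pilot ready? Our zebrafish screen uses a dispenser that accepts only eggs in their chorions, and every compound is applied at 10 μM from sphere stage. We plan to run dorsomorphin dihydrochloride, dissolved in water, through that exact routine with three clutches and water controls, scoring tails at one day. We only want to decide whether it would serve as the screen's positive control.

Solvent toxicity, the customary objection, doesn't arise with a water stock.

You are dosing across a protective layer, and such layers can make a potent compound look feeble by keeping it from its target. Indeed, this salt is reported to dorsalize intact embryos much less than dechorionated ones, probably because the chorion impedes it. That misleads anyone who reads the result as a measure of potency, or of how much the embryo needs BMP.

You will draw neither conclusion. Your positive control has to work on intact eggs at 10 μM, so a weak response disqualifies it whatever the reason. Success on naked embryos wouldn't change that decision.

Run the pilot as written, with chorions on. Score the tails blind, and adopt the compound only if it separates clearly from water in all three clutches.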